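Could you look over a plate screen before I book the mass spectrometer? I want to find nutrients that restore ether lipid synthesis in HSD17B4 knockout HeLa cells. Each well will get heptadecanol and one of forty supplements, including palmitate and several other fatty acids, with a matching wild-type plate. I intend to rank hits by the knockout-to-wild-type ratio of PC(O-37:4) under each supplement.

Change the score first, because palmitate would improve that ratio with no gain in the knockout's PC. It markedly depresses labeled ether PC in wild-type HeLa, shrinking your denominator, while reducing labeled ether PE only a little. You would also miss its nearly complete restoration of PE labeling in the knockout.

1. Acquire PE(O-39:7) and PC(O-37:4) from every well, and include vehicle wells without heptadecanol for both lines.
2. Correct each marker for its own class standard and protein, then remove the background measured in those wells.
3. For each class, compare supplemented knockout with plain knockout, plain wild type and supplemented wild type.
4. The palmitate pattern can't be assumed for your other supplements, so compare the two markers' fold changes on the wild-type plate. Disagreement beyond replicate variation means they aren't interchangeable for that supplement.

Don't discard a supplement as ineffective or flag it as a pathway inhibitor on PC evidence alone. Keep a hit list for each class, and advance supplements that restore just PE as ether PE rescues.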